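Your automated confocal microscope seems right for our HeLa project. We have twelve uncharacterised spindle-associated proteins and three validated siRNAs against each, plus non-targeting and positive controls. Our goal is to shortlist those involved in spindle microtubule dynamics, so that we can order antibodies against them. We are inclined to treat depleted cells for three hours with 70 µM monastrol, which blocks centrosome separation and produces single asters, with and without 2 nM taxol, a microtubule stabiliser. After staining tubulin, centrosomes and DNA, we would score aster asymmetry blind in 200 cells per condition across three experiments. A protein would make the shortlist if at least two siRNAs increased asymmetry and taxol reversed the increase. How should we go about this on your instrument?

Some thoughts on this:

Monastrol gives each cell a single aster whose shape depends on microtubule growth and shrinkage, so asymmetry is a reasonable readout for a shortlist. I want to check whether a depleted cell could pass both of your criteria for an unrelated reason.

Taxol might make asters look rounder whatever the depletion. At high doses it reorganises microtubules outright, but 2 nM mainly damps their dynamics. Your non-targeting cells also receive both treatments, so any general change in shape will be visible, and reversal can be judged against that baseline. The positive control shows whether the assay is responding in each experiment.

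An siRNA could also silence something unintended, which the non-targeting control would not share. Requiring two of three independent reagents makes that much less likely. If each had, say, a 5% chance of a spurious effect, two or more would agree for about 0.7% of proteins, or fewer than 0.1 false hits among twelve, even before the taxol requirement.

Depletion might change how cells round up or how their asters tilt, and a single optical plane through a symmetric aster can look lopsided. Confocal stacks through the whole cell remove that ambiguity, while the centrosome and DNA stains identify true monopolar figures. As for numbers, 200 cells give a standard error of at most about 3.5 percentage points on a proportion, and three experiments will show whether a sizeable increase repeats. HeLa cells spend only about an hour in mitosis normally, so three hours of arrest should supply enough asters.

I am fairly confident that this will give you a useful basis for ordering antibodies, so go ahead as planned. On the instrument, find mitotic cells at low magnification, then collect three-channel stacks through each with a high-aperture objective at roughly 0.5 micrometre steps, using the same settings throughout. Score the coded images blind and apply your rule of two siRNAs with taxol reversal.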